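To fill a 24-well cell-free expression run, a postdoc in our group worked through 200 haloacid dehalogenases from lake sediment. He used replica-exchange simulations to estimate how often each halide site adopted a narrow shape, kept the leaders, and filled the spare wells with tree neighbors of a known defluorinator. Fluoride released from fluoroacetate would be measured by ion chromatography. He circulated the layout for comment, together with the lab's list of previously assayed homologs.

The readout is sound, but I would choose the wells differently. More thorough sampling gives a better estimate of pocket shape without making compactness a valid test of defluorination. Enzymes lacking that activity have narrow pockets too. His tree neighbors are also uncertain, because the two types are intermingled. Residues outside the catalytic site matter, and the C-terminal stretch is a notable contributor.

The assay list offers a better-supported ranking. He should build a structure-aware alignment of its positives and negatives with his candidates, end to end, and train a 1,000-tree random forest on the one-hot encoded variable columns. A second model using the final 41 aligned positions should serve only as a cross-check.

Before trusting the full-length scores, he should evaluate them on clusters excluded from training, alongside a closest-homolog baseline, and pick for diversity if neither succeeds. With a useful model, about twenty wells can hold varied top scorers. The remainder should hold lower scorers, since validation is still sparse and his chromatograms can reveal what the model misses.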